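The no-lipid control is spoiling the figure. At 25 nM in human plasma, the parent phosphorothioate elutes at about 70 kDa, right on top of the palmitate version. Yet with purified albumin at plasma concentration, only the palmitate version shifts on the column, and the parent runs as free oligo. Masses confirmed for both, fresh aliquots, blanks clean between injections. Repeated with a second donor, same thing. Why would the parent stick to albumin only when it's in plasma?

The parent is probably bound to a different protein that elutes near albumin. Size exclusion cannot distinguish them, and your purified albumin result argues against albumin itself.

1. Most likely, a scarcer protein binds the phosphorothioate backbone tightly. At 25 nM it takes very little to capture everything, whereas weak albumin complexes dissociate on the column. Histidine-rich glycoprotein is a good candidate, being a known binder present at low micromolar levels.
2. Less likely, your purified albumin behaves differently from native albumin because of stabilizers or bound fatty acids. Try a second, minimally processed preparation.

The quickest test is to add a 100- to 1,000-fold excess of unlabeled, unrelated phosphorothioate to the plasma, provided your detection distinguishes it. The parent should move toward free oligo while the palmitate version largely stays put.

Then run both in albumin-depleted plasma, where I expect the parent peak to persist. Use antibody depletion, since blue dye resins remove other proteins too. To name the carrier, pull down biotinylated parent from the 70 kDa fractions for mass spectrometry, with a beads-only control, and confirm by depletion or adding back purified protein.

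Keep the control in the figure, label the peak "protein-bound," and show the purified albumin traces beside it. The palmitate version needs the same checks, since it shares that backbone. Its peak may also stay at 70 kDa after depletion, because backbone binders can take up what albumin normally carries. To estimate the split in whole plasma, measure each candidate's Kd and rank them by concentration divided by Kd.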